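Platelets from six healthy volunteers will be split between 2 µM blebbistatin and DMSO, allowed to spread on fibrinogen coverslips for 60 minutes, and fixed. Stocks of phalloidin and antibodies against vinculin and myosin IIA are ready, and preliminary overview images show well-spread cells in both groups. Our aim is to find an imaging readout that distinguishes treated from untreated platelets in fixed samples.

Primary outcomes will describe how tightly proteins are packed, since this dose can roughly halve traction yet leave adhesions almost their usual length. Vinculin STORM localisations inside adhesions will be grouped by DBSCAN to give cluster area and localisations per unit cluster area. STED will give myosin IIA cluster brightness and, from perpendicular profiles, background-corrected integrated phalloidin signal divided by bundle width. We predict broader, less dense vinculin clusters, dimmer myosin and less actin signal per width. Comparisons will be paired by volunteer under matched labelling and acquisition. These predictions rest on little evidence, so a pilot comes first.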